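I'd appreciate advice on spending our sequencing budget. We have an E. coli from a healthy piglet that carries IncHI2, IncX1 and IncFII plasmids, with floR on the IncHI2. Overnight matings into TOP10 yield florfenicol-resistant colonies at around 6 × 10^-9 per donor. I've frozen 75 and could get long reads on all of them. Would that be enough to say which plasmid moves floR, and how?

Hold the order, because all 75 passed through the same recipient. Such infrequent transfer may involve fusions or transpositions, and which ones you recover can differ even between recA⁻ cloning strains. Sequencing cannot reveal products you never collected.

Grow four independent donor cultures and split each among counterselectable TOP10, HB101 and E. coli C. Take 25 colonies per recipient across those matings, and run PCR for floR and all three replicons. The recipient effect is unexplained and inconsistently seen, so tabulate by strain to learn whether you have it. Add another strain if they disagree.

Sequence the donor and representatives of each class. Look for two replicons joined in one molecule, or floR on a slightly enlarged IncX1 or IncFII.

Electroporate each product into the same plasmid-free laboratory host, then cross it into a common recipient and the one it came from. Much higher transfer points to rearrangement as the original bottleneck. Finally, test the original IncHI2 alone, with its suspected helper, and with a transfer-defective helper, giving detection limits wherever nothing grows.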